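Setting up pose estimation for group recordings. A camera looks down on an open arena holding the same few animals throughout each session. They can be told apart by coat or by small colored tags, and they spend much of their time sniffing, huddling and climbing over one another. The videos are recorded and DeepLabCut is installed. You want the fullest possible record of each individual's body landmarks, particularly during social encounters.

**Likely trouble.** A multi-animal project has to detect points, assemble them into bodies and link those bodies across frames. When animals overlap, it loses points and exchanges identities. Even labeling several times as many frames tends to help very little.

**Remedy.** Use a single-animal project with separate body parts for each individual. This mode predicts every named point in every frame, and the name carries the identity.

1. Confirm that each animal has a visible cue. Small tail tags are enough. For unmarked recordings, run a multi-animal tracker with about six points per animal, correct its swaps, and draw two individually colored points on each animal. Train and predict on that marked video.
2. Create the project with `multianimal=False`.
3. List every combination of animal and landmark, such as `red_nose` and `blue_nose`. Three animals with ten landmarks need 30 parts. Keep skeleton links within each animal.
4. Label all animals in each frame by their cues, including many contact frames.
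5. Add about 200 frames per round until held-out accuracy stops rising.

**Verification.** Hand-label crowded and uncrowded scenes excluded from training. A correct point has the right identity and landmark and falls within your chosen distance tolerance. Compare models by target match, which is correct points divided by all hand-labeled points. Also calculate prediction match, correct points divided by predicted points, but remember that it hides omissions. Tally misplaced points, wrong landmarks and wrong identities separately, since the first two can increase. Flag sudden jumps and impossible body lengths.

**Cautions.** Delete intervals when an animal is absent, because it will still receive coordinates. Multi-animal mode may serve better if animals often hide or leave view, or if a wrong point costs more than a gap. Support for this remedy is limited and comes mainly from mice in DeepLabCut 2.2.3, so verify it on your own footage.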